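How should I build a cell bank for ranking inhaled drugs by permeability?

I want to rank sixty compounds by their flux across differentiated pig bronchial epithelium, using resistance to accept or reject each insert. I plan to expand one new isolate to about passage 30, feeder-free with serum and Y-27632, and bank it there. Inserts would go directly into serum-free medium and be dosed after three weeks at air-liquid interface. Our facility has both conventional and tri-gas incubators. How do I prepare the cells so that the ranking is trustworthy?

Your ranking needs a barrier that is still whole on dosing day, and that depends heavily on oxygen during expansion. In a conventional incubator, these cells can reach passage 30 looking perfect, then make monolayers that come apart within roughly a fortnight of airlift. Flux would then reflect holes. Neither low oxygen nor inhibitor on the inserts will rescue such a bank.

1. From isolation onward, grow the cells at **2% O₂**, 5% CO₂ and 37 °C.
2. Use collagen I at 10 µg/cm² and cFAD (75:25 DMEM:F12, 10% fetal bovine serum and the cFAD supplements) with 10 µM Y-27632. Freeze some early vials too.
3. Differentiate at ambient oxygen, still with 10 µM Y-27632. Dropping it generally leaves gaps, which would also inflate flux.
4. Thaw a test vial, track resistance and detachment through day 21, and check for cilia and mucins.

Late cultures make less mucin, so recheck any mucus-binding compounds on early cells. Start the screen only when the test vial gives an intact, differentiated barrier at dosing age.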